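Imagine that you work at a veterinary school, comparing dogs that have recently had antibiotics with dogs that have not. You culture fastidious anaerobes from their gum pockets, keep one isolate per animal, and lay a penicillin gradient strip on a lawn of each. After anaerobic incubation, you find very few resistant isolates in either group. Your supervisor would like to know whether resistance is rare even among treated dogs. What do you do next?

You retest the susceptible isolates from both groups by agar dilution. Take all of them if you can, or sample randomly within each group, and confirm the resistant ones too.

Why go to that trouble? In these organisms, a strip can put the penicillin MIC too low, so both groups can look reassuring for the same wrong reason. No statistical comparison between them will recover resistance that the strips never registered. You could be seeing only about half of it. That fraction is uncertain, especially for animal isolates, and your retest is how you find out.

Make twofold dilutions bracketing the breakpoint in Brucella agar with hemin, vitamin K and 5% sheep blood. Spot roughly 100,000 colony-forming units, run reference strains, and read after 48 hours without oxygen. Judge both methods by the same breakpoint.

Now compare the groups using the reference results. If you sampled, calculate p + (1 − p)q for each group, where p is its confirmed strip-resistant fraction and q is the fraction of its retested susceptibles that proved resistant.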